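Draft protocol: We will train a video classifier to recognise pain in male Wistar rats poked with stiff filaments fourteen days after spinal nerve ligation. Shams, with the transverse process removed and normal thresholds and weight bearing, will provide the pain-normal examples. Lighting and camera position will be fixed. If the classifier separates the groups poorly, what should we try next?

Comments: Inconsistent filming would be most people's first suspect, but your setup is fixed.

Your negative examples, however, all come from treated subjects. Any signal their treatment produces gets counted as background. Something similar affects migration assays, where immune cells can drift even in a nominally uniform attractant, possibly along a residual gradient, making true attraction look weaker.

Here bone removal may put exaggerated reactions into both classes, so you could reject a classifier that detects them correctly. Day-14 shams can stay hyperalgesic in the operated-side paw with thresholds and weight bearing back to normal. Labs don't all agree, so check before changing the software.

1. Add age-matched naive rats, and test everyone before surgery and on day 14.
2. Apply filaments from 0.008 to 100 g five times each, hand-scoring from 0 (no response) to 4 (licking or biting).
3. Calculate the area above a score of 1.2, from each paw's preoperative threshold upward.
4. Compare sham and naive changes in area. If shams increase more, label them separately and use naive rats as the normal examples.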